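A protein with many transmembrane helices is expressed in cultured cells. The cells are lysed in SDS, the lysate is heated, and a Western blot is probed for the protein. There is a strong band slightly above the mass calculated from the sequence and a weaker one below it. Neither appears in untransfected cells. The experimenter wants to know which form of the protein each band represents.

A band's position reflects mass, bound SDS and whatever happened during preparation. Hydrophobic helices bind SDS atypically, so even a glycosylated monomer can run below prediction. Those helices can also stick together irreversibly as they unfold. Direct SDS extraction and heating, even at 65°C, can drive most of the protein into a sharp aggregate band only about a quarter above the monomer.

Now combine the effects. If the predicted mass is M and the monomer runs at, say, 0.9M, the aggregate lands near 1.25 × 0.9M, or about 1.1M, just where a glycoform is expected. Untransfected cells lack both bands, so that control cannot separate them.

Since handling creates the aggregate, vary the handling. Freeze-thaw cells with protease inhibitors and pellet membranes at 100,000 g for 30 minutes at 4°C. Extract overnight at 4°C in buffered saline with 1% dodecyl maltoside and inhibitors. Spin again and leave the supernatant in reducing SDS sample buffer overnight at room temperature. Run it beside the heated lysate.

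A band that grows at a lower band's expense under harsh treatment is probably aggregate, while one that persists unchanged may be a real modified form. The spacing rests on limited evidence, so take yours from these lanes.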